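A co-transfected fluorescent reporter is meant to correct for how much DNA cells take up. Supplying extra threonine transfer RNA, however, can boost the reporter itself, possibly by reading codons normally assigned to another transfer RNA. Dividing by the boosted reporter makes a real gain in the target protein look small.

Ratio imaging is similarly meant to correct for how much calcium dye a cell contains. If the dye's two signals bleach unequally, their ratio creeps up or down, and recovery from a stimulus looks too slow or too fast. The mechanisms differ, but each correction introduces a change of its own.

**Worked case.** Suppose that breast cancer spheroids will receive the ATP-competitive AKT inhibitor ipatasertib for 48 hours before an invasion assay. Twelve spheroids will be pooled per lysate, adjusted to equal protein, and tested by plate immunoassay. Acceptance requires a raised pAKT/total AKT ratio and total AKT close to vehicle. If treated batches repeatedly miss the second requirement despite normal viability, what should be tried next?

Here again, a quantity chosen to represent input may be responding to treatment, in which case biology gets read as technical error. Total AKT occupies the reporter's position, although, like the faster-bleaching signal, it would be dwindling. The ratio would overstate pAKT, and repeating the experiment until a batch passed might select for poor inhibition.

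Long exposure to this class of inhibitor can lower total AKT protein. Whether it does so in these spheroids needs checking, so blot about three independent pilots and normalize every band to total protein. Lower AKT and pS6 with intact actin would fit a drug response, whereas fading of all bands would suggest a sample problem. Then base acceptance on even loading and reduced pS6, verified with pPRAS40, tolerating AKT loss without insisting on it. Although pAKT usually rises, it can fall, so write its expected direction from the pilots before collecting invasion data.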